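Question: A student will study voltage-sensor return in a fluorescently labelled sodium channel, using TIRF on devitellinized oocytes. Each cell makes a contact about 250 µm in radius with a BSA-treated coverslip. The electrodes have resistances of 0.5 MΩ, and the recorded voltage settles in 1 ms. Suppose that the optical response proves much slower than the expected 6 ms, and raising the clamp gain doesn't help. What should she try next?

Model answer: Voltage is being controlled at one location and its effect observed at another, with a long, shallow passage between the observed surface and the bath. Resistance in such a passage delays the charging of whatever lies beyond it. Feedback cannot correct a delay that it does not sense.

The passage here is the cleft under the oocyte. Its charging time is roughly ρCa²/(6h). Taking resistivity ρ as 0.8 Ω·m, capacitance C as 0.01 F/m², radius a as 250 µm and gap h as 5 nm gives about 17 ms. She could easily mistake this for slow sensor return.

She should increase the gap. BSA discourages adhesion but contributes only a few nanometres, whereas a saline-swollen polymer can keep a conducting path open within the evanescent field. Polyethylenimine of about 750 kDa is known to serve, which one would not guess from its positive charge. She should incubate clean glass with about 8.6 mg/mL in saline for 30 minutes, rinse thoroughly and keep it submerged. She should then look for di-8-ANEPPS responses from the underside several times faster than 6 ms, and verify the kinetics by cut-open fluorimetry.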